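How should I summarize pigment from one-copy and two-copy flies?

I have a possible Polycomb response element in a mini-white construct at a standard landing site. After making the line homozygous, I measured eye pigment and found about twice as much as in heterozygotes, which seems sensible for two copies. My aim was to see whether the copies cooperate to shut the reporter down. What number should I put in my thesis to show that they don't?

You can't conclude that yet. You need to know how much the construct would darken without your element. At some sites it roughly doubles, but at others it rises several times further, and your doubling would then reflect considerable pairing-sensitive silencing. Few reporter and site combinations have been characterized, so check yours directly.

Put the element-free construct into that same site. Assay heterozygotes and homozygotes of both lines side by side, with matched age and sex and 30 to 50 heads per extract. Divide your line's heterozygote/homozygote ratio by the control's, propagating error from all four measurements.

Your ratio is about 0.5. Should the control also double, you get 1, meaning little or no pairing-sensitive silencing. Should it rise sevenfold, you get 3.5, which supports silencing if the interval clearly excludes 1.

Include the four pigment values and control/test ratios for both zygosities in your thesis. Until you have the control, write "undetermined." Even a score of 1 would call for other sites before you dismissed the element.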